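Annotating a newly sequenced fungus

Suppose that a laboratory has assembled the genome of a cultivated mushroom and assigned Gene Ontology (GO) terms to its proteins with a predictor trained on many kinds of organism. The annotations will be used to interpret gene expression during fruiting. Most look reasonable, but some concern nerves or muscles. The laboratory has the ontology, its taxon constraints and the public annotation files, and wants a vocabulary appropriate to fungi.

Start from the terms that have experimental support anywhere in the fungi, and build the vocabulary upward. Use the whole kingdom, since one species' records will miss common functions.

Deleting each forbidden term with everything beneath it is unsafe. A broad term may have been defined around animals while curators applied its descendants or regulatory terms elsewhere. In plants, for instance, valid root cell fate annotations sit below a term that has been marked as absent from plants.

After collecting the experimental terms, proceed as follows.

1. Add terms constrained to occur only in fungi, including those without annotations.
2. Add all ancestors, recording which terms introduced each.
3. Flag and count conflicts with the constraints, and read the annotations behind each. Keep real fungal processes even under forbidden ancestors, and keep effects on other organisms if relevant. Reject apparent computational predictions carrying manual evidence codes, then recompute the ancestors.
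4. Deal with animal ancestors that entered through valid terms. Following only "is a" and "part of" links, or keeping these ancestors in the graph but hiding them from reports, is reasonable though untested.
5. Replace each prediction outside the set with the most specific allowed ancestor on every upward path. There may be several. Record the original, and treat the replacements as hypotheses.
6. Justify every experimental annotation lost, and trace surviving animal terms to their sources. Search the excluded terms for real but unannotated fungal functions, and add them by hand. A supervised model would still need training examples for these.

Coverage will be poor where experiments are scarce, which may include mushroom development, and a GO slim is enough for broad summaries. The procedure's support comes from worked plant examples, and it has not been shown to improve prediction accuracy. Test that on fungal experimental annotations withheld from the start.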